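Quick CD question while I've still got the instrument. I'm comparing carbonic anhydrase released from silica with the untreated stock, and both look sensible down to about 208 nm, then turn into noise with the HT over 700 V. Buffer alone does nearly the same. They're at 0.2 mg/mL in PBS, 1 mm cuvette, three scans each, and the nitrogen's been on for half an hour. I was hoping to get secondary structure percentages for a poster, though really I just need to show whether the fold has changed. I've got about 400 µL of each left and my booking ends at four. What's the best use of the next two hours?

Get a good comparison in PBS first, then exchange the buffer if time allows. Chloride absorbs strongly in the far UV, and your noisy blank points to the PBS, so more scans or purging won't recover that region.

- Spend 45 minutes collecting both samples and the blank from 260 to 205 nm, with about eight scans each. Keep only data below your HT limit, usually about 600 V, and recover the samples.

- Measure A280 on both and normalise for concentration, since a mismatch can look like a fold change. Check 320 to 350 nm for scattering from residual silica.

- If you have spin desalting columns, exchange both into 10 mM phosphate without NaCl at the same pH, remeasure A280 and rescan with the new blank. You should get to around 190 to 195 nm.

- Without columns, try a 0.5 or 0.2 mm cell. You'll gain a few nanometres but lose signal, which is already weak for carbonic anhydrase.

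For the poster, an overlay down to about 210 nm is enough. If the curves match, say "no detectable change in far-UV CD", and skip percentages unless you reach about 190 nm. Save the leftovers for a p-nitrophenyl acetate assay, since retained activity would strengthen the case.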